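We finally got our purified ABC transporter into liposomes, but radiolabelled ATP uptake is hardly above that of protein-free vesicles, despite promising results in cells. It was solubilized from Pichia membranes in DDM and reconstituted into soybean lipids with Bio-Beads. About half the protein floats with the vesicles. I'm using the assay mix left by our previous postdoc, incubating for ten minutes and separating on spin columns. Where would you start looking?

I'd start with the inherited assay mix. If it was designed for ATPase assays, millimolar cold ATP could be swamping your tracer, and old ATP may have hydrolysed. Make it fresh with 20 mM HEPES at pH 7.4, 100 mM KCl and 50 µM ATP, with and without 2 mM magnesium, matching osmolarity to the vesicle interior. Omit any regenerating system and use ring-labelled ATP. If yours is a peroxisomal ABCD transporter, leave out any acyl-CoA too, since it appears to compete with ATP uptake in cells, though that is unproven with purified protein. Calculate the expected signal too: at roughly 1 µL of lumen per mg of lipid, equilibration gives only 50 pmol per mg, so you may need more vesicles or tracer.

Next I'd suspect leakage from residual DDM, which would let ATP escape on the column. Trap labelled sucrose or calcein in both vesicle types and compare retention and column recovery. If only the proteoliposomes leak, use three or four changes of fresh Bio-Beads, including one overnight. Half the protein floating is workable, though it doesn't establish insertion or activity.

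Third, the protein may have been inactivated in DDM. Measure ATPase activity before and after reconstitution, ideally against a catalytic glutamate mutant, since Pichia ATPases can copurify. If it's low, purify with added lipid and cholesteryl hemisuccinate, or switch to GDN. Protease accessibility will tell you whether enough nucleotide-binding domains face outward.

If the vesicles are tight and the protein active, it may need something cells supply. Preload 5 mM ADP by freeze-thaw and extrusion, remove the external nucleotide, and test for exchange. Separately, try adding its usual substrate, which could stimulate or compete. Sample at 0.5, 2, 10 and 30 minutes on ice-cold columns. Real uptake should grow with time and shrink as external osmolarity rises, which distinguishes it from binding.

The fresh mix, leak test and ATPase assay fit into about two days, so do those before another purification. If everything checks out and uptake stays flat, try isolated organelles or membrane vesicles from expressing cells, because the cellular effect may need a partner protein or be indirect.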